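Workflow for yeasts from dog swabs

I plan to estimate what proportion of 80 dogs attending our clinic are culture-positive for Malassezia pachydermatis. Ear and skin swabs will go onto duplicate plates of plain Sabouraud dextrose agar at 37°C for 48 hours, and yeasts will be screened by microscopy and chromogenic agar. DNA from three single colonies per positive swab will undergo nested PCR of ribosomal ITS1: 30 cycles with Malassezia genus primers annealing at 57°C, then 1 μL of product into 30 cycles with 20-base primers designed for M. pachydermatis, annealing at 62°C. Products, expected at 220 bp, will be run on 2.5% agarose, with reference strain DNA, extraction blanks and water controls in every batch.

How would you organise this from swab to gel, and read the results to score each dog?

Plain Sabouraud agar does much of the identification for you. Nested PCR could conceivably amplify a related Malassezia, but that yeast would first have to form a colony, and the other species ordinarily need added lipid. Since your template comes from single colonies on unsupplemented agar, cross-amplification should not affect your estimate.

Plate swabs promptly, labelled by dog and site. After incubation, look for cream colonies of broad-based budding yeasts, check them on chromogenic agar, and extract three per positive swab. Prepare both PCR mixes in a clean area, transfer first-round products elsewhere, and run the final products beside a 100 bp ladder.

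Accept a batch when the reference gives 220 bp and the blanks and water show no product; otherwise repeat it. Score a dog positive if any colony from either site has the right morphology and band, and negative if no compatible yeast grows. Re-extract typical colonies that fail to amplify. Report positive dogs out of 80 with a 95% confidence interval, which will be roughly ±11 percentage points at its widest.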